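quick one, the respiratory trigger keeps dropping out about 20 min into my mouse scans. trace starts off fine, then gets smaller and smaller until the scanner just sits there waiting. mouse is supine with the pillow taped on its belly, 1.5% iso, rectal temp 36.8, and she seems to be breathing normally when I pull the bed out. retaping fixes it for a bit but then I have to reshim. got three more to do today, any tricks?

My best bet is that the pillow is losing contact as the tape loosens on warm fur and the mouse settles. Run the tape right around both mouse and cradle, with a little foam over the pillow, just below the sternum. Keep it snug without restricting her chest. If your coil and protocol allow it, lying her prone on the pillow is more reliable because her weight maintains contact.

If that isn't it, there are two other candidates:

- A slow air leak looks the same, and retaping helps briefly by squeezing the remaining air. Before the next mouse, leave a small weight on the connected pillow for five minutes. If it flattens, swap it and reseat the connectors.
- Her breathing may be getting shallower as anaesthesia deepens. Contact problems shrink the trace at a steady rate, whereas deeper anaesthesia usually slows it too. If the rate is falling, try 1.2 to 1.3% iso, aiming for roughly 80 to 100 breaths a minute while keeping her adequately anaesthetised.

Let the next mouse settle for five to ten minutes before shimming. If the trace fades mid-scan, raise the gain or lower the trigger threshold, which saves moving the bed and reshimming. If you lose it completely, check her straight away before blaming the pillow.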